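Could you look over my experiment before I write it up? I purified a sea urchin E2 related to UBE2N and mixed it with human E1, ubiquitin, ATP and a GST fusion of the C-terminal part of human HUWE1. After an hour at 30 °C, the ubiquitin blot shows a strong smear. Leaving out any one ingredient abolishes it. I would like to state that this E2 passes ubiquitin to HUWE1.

So far you can state that conjugation requires your E2 preparation. Omitting it takes away the protein along with its chemistry, and shortened HUWE1 can produce a smear with an E2 variant that cannot hold ubiquitin. That behavior is thinly documented, so test your own system.

1. Combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. Exclude ligase and partner proteins, which can deplete the thioester. Look on a nonreducing gel for a band about 8.5 kDa above the E2 that reduction removes.

2. Replace the catalytic cysteine with alanine, since serine can still accept ubiquitin. Purify the mutant identically and verify that it is folded and unchargeable.

3. Most importantly, run equal amounts of mutant and wild type with HUWE1 beside your dropouts, and blot reduced samples.

4. Because yours resembles UBE2N, run the ligase reactions with and without its variant partner. Check for monoubiquitination and free chains before calling any inactive.

Claim transfer if the wild type charges and only it yields a smear. If both smear, follow discharge of purified, charged E2 onto HUWE1 without E1.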